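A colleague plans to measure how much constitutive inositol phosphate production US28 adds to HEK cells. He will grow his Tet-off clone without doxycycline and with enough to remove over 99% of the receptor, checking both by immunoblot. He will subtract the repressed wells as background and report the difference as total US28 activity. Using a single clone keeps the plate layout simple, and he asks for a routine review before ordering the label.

The background needs changing, because the repressed wells cannot be assumed silent. US28 signaling falls much less than its protein. Even after over 99% is removed, expect a fifth to a quarter of the raw signal to remain. That guide rests on one clone and includes assay background, so he cannot use it as a correction factor. Subtracting his repressed wells would discard any receptor signal they contain and understate the total.

He should add receptor-null HEK cells, with and without doxycycline, to the same run. After labeling with tritiated myo-inositol, he should allow three hours of accumulation in 20 mM lithium chloride and express inositol phosphate counts as a fraction of total incorporated label. The blot should be taken at several exposures.

Total US28 activity is then the unrepressed value minus its matched null. The repressed value minus its null shows what remains, and anything well above the null counts as active even without a band. The plan should go ahead with the null cells as background.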